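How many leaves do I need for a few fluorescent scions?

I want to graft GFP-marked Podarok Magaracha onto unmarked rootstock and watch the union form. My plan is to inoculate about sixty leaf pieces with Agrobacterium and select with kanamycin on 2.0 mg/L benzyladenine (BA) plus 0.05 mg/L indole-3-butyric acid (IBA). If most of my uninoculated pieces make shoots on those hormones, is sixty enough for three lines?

Best answer: You need hundreds, but above all you need a different auxin. Your uninoculated pieces will mislead you. After inoculation and kanamycin selection, Podarok Magaracha on BA and IBA makes GFP-positive callus without giving transgenic plants, and turning up the IBA won't rescue it. Replace the IBA with about 0.4 mg/L indole-3-acetic acid (IAA) and you get occasional transgenic shoots.

Why should that be? Perhaps infected cells under selection need different hormones, or perhaps IAA just suits this cultivar better. You would pour the same plates in either case.

A workable routine is modified Murashige and Skoog medium with 2.5 mg/L BA and 0.4 mg/L IAA from preculture until shoots form, with 50 mg/L kanamycin and 150 mg/L timentin added after co-cultivation. A few percent of pieces at best will give a fluorescent shoot. Leave those shoots on the explant to elongate in darkness before rooting, and expect most to stall. Make up the IAA medium, cut several hundred pieces, and schedule your grafts around confirmed plants only.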